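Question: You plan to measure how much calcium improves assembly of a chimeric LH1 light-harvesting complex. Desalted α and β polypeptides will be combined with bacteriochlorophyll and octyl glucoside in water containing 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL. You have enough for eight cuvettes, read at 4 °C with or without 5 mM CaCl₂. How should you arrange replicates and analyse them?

Model answer: All samples share one medium, and replication cannot remove a bias caused by its bulk ingredients. Abundant ions can disturb weak interactions, as when they loosen a compact disordered protein before mass spectrometry. In marginal LH1 chimeras, an ionic strength near 0.06 M can abolish calcium-free assembly, leaving no denominator for a fold change.

That requires a substantial source of ions, and there is none here. The Tris contributes about 0.015 M, the detergent is uncharged and the polypeptides are desalted, so an ordinary paired design will do.

Make four independent reconstitutions, split each, and add calcium to one half. Chill the halves equally long and measure LH1 relative to free pigment. Calculate the fold change within each pair, then report the geometric mean, its confidence interval and the conditions.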